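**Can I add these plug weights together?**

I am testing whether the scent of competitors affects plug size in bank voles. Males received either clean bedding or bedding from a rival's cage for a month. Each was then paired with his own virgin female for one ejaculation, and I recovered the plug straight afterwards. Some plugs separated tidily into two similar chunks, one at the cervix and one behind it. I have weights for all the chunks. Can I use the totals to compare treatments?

Add the two weights and assign the total to the male who mated with that female. Then compare your bedding treatments as usual, using both the intact and the divided plugs.

A tidy split calls for caution when a female has mated with two males in succession. The chunk at the cervix can then hold material from both, while the one behind holds only part of the second male's deposit. In that situation, the weights cannot tell you what either male contributed, and both individual masses have to be entered as missing.

Your females were virgins, and each received one ejaculation from one male. The rival supplied only his scent, so both chunks have the same source, wherever the break happened to fall. You already have the direct measurement of plug size that a single mating provides, and there is no need for isotope labelling, a proxy or repeat matings to establish ownership. Dropping the divided plugs would simply discard good data.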